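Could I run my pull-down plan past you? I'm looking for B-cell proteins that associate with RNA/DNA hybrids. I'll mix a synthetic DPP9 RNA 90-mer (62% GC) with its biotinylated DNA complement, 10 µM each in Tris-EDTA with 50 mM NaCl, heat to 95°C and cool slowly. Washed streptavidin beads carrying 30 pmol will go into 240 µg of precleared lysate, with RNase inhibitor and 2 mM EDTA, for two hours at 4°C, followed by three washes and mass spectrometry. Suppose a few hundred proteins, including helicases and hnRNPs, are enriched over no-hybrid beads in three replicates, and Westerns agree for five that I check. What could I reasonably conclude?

The interpretation depends on whether the bait is still a hybrid when proteins meet it. During slow cooling, each RNA strand encounters its complement at 10 µM, so pairing is fast. A 90-base-pair hybrid with 62% GC is very stable in 50 mM NaCl and should readily outcompete hairpins in either strand.

Some RNA could remain unpaired through a small mismatch in concentrations, and single-stranded RNA would attract hnRNPs and helicases. However, the biotin is on the DNA, so free RNA has no tether and is lost when the beads are washed. To dominate the result, single-stranded RNA would have to remain attached through widespread partial pairing, which is unlikely for fully complementary strands annealed this way. Any unpaired DNA would be retained and could contribute a few single-stranded DNA binders, but it should be a minor part of an equimolar preparation.

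The tethered hybrid then spends two hours in lysate, where its main threat is RNase H. Ordinary RNase inhibitor does not block that enzyme, but RNase H needs divalent metal, which 2 mM EDTA removes unless the lysis buffer supplies excess magnesium. Chelation and cold also suppress ATP-driven unwinding while still allowing helicases to bind. The bait should therefore reach the final wash largely intact, carrying both its direct binders and their partners.

The reasonable conclusion is that these few hundred proteins are candidate hybrid-associated proteins, recovered directly or through complexes with this DPP9 hybrid in B-cell extract. Helicases and hnRNPs are plausible members, and the Westerns confirm enrichment of the five tested. The comparison with no-hybrid beads does not establish a preference for hybrids over other nucleic acids, direct contact, or association in living cells. Those further claims would need, respectively, competition with matched duplexes and single strands, binding by purified proteins, and a cellular assay. As a discovery screen, the plan is sound.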